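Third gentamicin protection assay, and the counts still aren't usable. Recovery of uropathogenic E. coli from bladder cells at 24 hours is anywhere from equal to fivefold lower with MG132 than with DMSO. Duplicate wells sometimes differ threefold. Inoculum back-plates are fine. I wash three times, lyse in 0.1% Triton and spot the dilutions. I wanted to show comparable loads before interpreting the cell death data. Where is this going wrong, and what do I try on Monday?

My best bet is uneven cell loss. Prolonged MG132 is toxic, and dying cells admit gentamicin or wash away with their bacteria.

On Monday, run triplicates, sampling just after the gentamicin kill (100 µg/mL for two hours, then 10 for maintenance), at six hours and at 24. If possible, add MG132 after invasion. Count live cells in sister wells before and after gentle washing, including uninfected MG132 controls. If counts track cell loss, reduce the dose or exposure.

Incomplete lysis and clumping could also explain the duplicates. Lyse for ten minutes, scrape, vortex and spread 100 µL, aiming for 30 to 300 colonies.

Report CFU per well and per live cell, comparing loads before death begins. A difference that persists then may be real.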